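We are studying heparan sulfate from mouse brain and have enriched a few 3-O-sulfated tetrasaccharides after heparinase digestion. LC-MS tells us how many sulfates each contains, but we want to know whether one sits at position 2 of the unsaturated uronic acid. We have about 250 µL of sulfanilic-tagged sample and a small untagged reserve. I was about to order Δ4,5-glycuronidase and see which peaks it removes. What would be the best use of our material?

A 3-O-sulfated tetrasaccharide can resist glycuronidase whether or not its terminal 2-position is sulfated, so every surviving peak would leave your question open. Spend your sample on Δ4,5 2-O-sulfatase first.

Bring 100 µL to 300–500 µL with 5 mM sodium phosphate, pH 7.0, and add 20 milliunits of that enzyme by itself. After 24 hours at room temperature, analyze it beside a matched untreated portion. The sulfate is indicated when a peak loses area and a compound 79.96 Da lighter gains area at a different retention time, possibly within an existing peak. A peak that stays put probably lacks it.

Use your reserve for diode-array spectra. Terminal 2-O-sulfation shortens the wavelength of the maximum near 232 nm by around 2 nm, so measure known positive and negative compounds the same way. Consider the position settled when both measurements point the same way. Any leftover sample can go to glycuronidase, counting only cleavage as evidence.

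This approach rests on limited experience with heparin, so confirm any key brain structure with an authentic standard.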